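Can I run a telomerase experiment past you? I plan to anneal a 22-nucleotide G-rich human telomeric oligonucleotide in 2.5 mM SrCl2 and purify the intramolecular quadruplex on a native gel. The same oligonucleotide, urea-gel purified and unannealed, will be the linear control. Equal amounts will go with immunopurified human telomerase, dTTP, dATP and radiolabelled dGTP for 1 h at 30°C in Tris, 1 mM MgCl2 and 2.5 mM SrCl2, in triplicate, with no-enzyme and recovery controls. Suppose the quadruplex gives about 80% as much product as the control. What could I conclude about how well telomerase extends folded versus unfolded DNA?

Let's follow the control strand. It leaves the urea gel unfolded, but still carries four guanine runs. We then put it into 2.5 mM strontium, the same concentration we used to fold the other sample. Strontium strongly stabilizes quadruplexes, and intramolecular folding needs no partner or annealing step, so it should take roughly seconds to minutes at 30°C.

For our comparison to work, most of the control would have to stay open for much of the hour. Telomerase may catch a few strands early, but most will fold while waiting for the scarce enzyme. We would therefore be comparing two largely folded substrates, and the 20% gap could reflect that brief head start or different conformations. The no-enzyme and recovery controls wouldn't reveal this.

Nor does product prove that the enzyme engaged folded DNA, since it could capture strands as they transiently open.

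So we can't conclude that folded DNA is extended 80% as well as unfolded DNA, and folding could be strongly inhibitory despite this result. We need a control that cannot fold, such as a length-matched primer with its upstream guanine runs disrupted and its telomeric 3′ end retained. We should check all substrates by circular dichroism in assay buffer, then compare initial rates across concentrations.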